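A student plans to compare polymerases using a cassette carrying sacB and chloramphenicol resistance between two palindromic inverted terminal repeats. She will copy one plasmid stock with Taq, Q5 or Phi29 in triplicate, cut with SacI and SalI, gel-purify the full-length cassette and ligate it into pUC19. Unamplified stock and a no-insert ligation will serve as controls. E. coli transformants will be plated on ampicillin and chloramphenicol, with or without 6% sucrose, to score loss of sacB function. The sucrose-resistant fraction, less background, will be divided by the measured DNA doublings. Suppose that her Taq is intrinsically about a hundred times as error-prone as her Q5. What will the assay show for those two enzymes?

The sucrose-resistant fraction reports copies carrying an inactivating sacB mutation. Both enzymes copy the same target, so correcting for background and doublings should approximately recover their relative error rates.

The palindromic repeats could form hairpins that stall synthesis or promote deletions. However, they lie outside sacB, and stalling there mainly lowers yield without changing accuracy within the reporter. Gel purification and chloramphenicol selection exclude most truncated products, small changes within the repeats leave sacB functional, and measured doublings account for yield. To obscure a hundredfold difference, the repeats would have to generate many full-length, sacB-defective Q5 products, which is unlikely.

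The ends of the assay's range matter more. As a rough illustration, error rates of one per ten thousand and one per million bases, an effective target of 300 bases and 15 doublings give 0.45 and 0.0045 inactivating hits per copy. About 36% of Taq colonies and 0.45% of Q5 colonies would then resist sucrose. Multiple hits thus compress the ratio only to about eightyfold, which can be corrected by using −ln(1 − f), where f is the resistant fraction. Spontaneous sacB loss will probably lie below the Q5 signal, although subtracting it makes that estimate less precise.

Taq should therefore give a much higher corrected mutation frequency per doubling than Q5, by many tens of times to around a hundredfold. If Q5 proves indistinguishable from the unamplified stock, the ratio should be reported as a lower bound.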